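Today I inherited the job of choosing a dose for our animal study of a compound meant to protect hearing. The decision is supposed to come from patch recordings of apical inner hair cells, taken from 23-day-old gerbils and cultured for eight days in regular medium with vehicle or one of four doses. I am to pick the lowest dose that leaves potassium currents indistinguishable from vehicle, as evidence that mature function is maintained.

Matching vehicle could simply mean matching regressed cells. Eight-day cultures are recordable, but in regular medium I should expect fast BK to have vanished around day 5 and immature I_K1 to be near 100 pA. Those figures are loosely established, so I will check our vehicle traces against acute recordings. If BK is absent, this comparison cannot justify a dose. I will request a repeat at about 40 µM free calcium, buffered with roughly 2.2 mM HEDTA and verified. The larger resting transducer current should preserve more BK, letting me judge each dose against controls that still have some.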